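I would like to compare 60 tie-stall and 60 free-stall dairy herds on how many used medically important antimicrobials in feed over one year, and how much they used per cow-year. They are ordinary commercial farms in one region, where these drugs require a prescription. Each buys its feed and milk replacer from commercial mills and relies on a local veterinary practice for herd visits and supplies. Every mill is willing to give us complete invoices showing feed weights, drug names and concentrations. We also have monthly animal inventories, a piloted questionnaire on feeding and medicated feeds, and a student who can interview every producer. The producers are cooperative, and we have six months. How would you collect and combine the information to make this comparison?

The natural approach is to calculate drug mass from mill invoices and divide by cow-years. Its validity depends on whether everything fed as medication passes through a mill.

Missing mill records are unlikely to matter, since every mill supplies complete invoices. Purchases differ from consumption, but carryover should be small against a year of deliveries. Over-the-counter supply should also be minor because prescriptions are required.

However, a prescription need not be filled by a mill. These farms also get supplies from their veterinarians, who may sell antimicrobial powders or premixes for producers to stir into milk replacer or add to rations. A herd buying only unmedicated feed could therefore be a substantial user. From general knowledge of dairying, oral antimicrobials go mainly to calves, where hand mixing is easy. If tie-stall herds are smaller and more often medicate by the bucket, mill records alone could create a housing difference that is really a difference in supplier.

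The questionnaire might catch this, but recall of a year's quantities will be weak, and producers may not regard powder added to milk as medicated feed. Prescriptions alone would also fall short because they record what was authorised. Veterinary sales invoices show what was supplied, and requesting them from local practices should fit within six months.

The plan is therefore to obtain, with producer consent, both mill and veterinary invoices for the same twelve months for all 120 herds. The student should bring these to each interview to establish which oral products went into feed or milk, as opposed to drinking water, direct dosing or storage. Each supply is then counted once and converted to grams of active ingredient.

A herd counts as a user if either source shows a medically important drug that was fed. Its total is divided by cow-years from the monthly inventories. Report the difference in the proportion of users and in mean use per cow-year, including zeros, with confidence intervals. The size of the veterinary share is uncertain, but it is plausible enough that the comparison should rest on both sources.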